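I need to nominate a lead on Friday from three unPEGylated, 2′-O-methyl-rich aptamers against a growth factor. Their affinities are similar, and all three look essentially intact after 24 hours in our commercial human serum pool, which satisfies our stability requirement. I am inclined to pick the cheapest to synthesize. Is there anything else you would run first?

Yes, because gentle serum can conceal severalfold differences between candidates, and their half-lives may be over ten times shorter in another person's serum. Get at least three independent sera that have not been heat-inactivated. Test your candidates in each alongside unPEGylated pegaptanib oligonucleotide, with time points spanning five minutes to 24 hours. Divide each half-life by that benchmark's in the same serum. Drop the fixed cutoff, which even the benchmark can fail. As a working guide, choose a lead scoring at least one in reactive serum, with adequate survival in the rest.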